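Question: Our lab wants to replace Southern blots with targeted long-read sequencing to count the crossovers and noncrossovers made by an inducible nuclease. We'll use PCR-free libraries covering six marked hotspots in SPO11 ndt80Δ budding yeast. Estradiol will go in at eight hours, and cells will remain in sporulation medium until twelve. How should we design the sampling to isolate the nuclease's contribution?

Best answer: The usual fear is false recombinants from template switching during amplification, which your PCR-free libraries avoid. The harder problem is that you'll count finished products while a second source is still turning them out. If the activity under test steals that source's unfinished material, no untreated sample tells you how much background remains.

Your second source is the breakage that continues in ndt80Δ cells and feeds noncrossover repair. On HIS4::LEU2 blots, an even-handed nuclease can seem crossover-specific after subtraction, probably because it also cuts early intermediates on that route. I'd suspect the same skew in your reads, since it arises before DNA extraction. Sequence uninduced samples from eight and twelve hours to see whether noncrossovers rise at your loci.

Plan to accumulate junctions first, block further breaks, and induce last. With a REC104-FRB anchor-away strain, 1 µg/mL rapamycin provides the block. Add it when 80–85% of cells are fully synapsed, and pilot a wait of about an hour. Rapamycin-only counts should be flat at all six hotspots; otherwise, check depletion and postpone induction. Then sequence the same culture just before adding 4 µM β-estradiol and four hours afterward, and compare the two products' increases.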